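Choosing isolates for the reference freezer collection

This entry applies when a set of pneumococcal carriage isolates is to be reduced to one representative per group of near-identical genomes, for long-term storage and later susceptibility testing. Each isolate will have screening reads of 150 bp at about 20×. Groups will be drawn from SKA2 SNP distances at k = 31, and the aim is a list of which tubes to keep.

1. Lower `--min-count` before grouping anything, choosing the value from `ska cov` at k = 31 on the shallowest isolates. At this depth the default of 5 loses around two thirds of real SNPs, so distinct isolates could be thrown out as duplicates. A count of 3 recovers about 90% and rarely adds false ones. Those amounts come from simulated reads, which is why our own counts set the value.

2. Take the fitted cutoff, or the valley between the error and coverage peaks, as the candidate. Do not keep 5 just because the coverage peak exceeds it, since many real k-mers lie below the peak.

3. Build a handful of isolates at both values, and compare distances, missing sites and `ska nk` totals. Adopt the candidate if gaps shrink and totals near 2.1 million, because that indicates the genome is being recovered.

4. Hold back isolates with odd totals. Too many split k-mers suggests errors or contamination, and persistently too few calls for deeper sequencing or mapping.

5. Rerun `ska build` on all reads with the adopted count, so that groups reflect the recovered SNPs. Group on these distances and keep one tube from each group.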